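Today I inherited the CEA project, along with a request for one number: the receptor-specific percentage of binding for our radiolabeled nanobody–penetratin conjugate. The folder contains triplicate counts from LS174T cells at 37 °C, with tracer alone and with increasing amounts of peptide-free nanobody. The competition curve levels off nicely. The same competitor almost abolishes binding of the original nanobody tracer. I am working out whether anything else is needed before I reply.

I am tempted to quote the fall to the plateau as "at least this much." But a plateau only shows that more competitor removes nothing further. It cannot tell me where the displaced tracer had been sitting. Peptide-free nanobody may also compete away some of a penetratin conjugate's receptor-independent binding, however cleanly it behaves against the original tracer.

So I need CEA-negative cells, preferably an LS174T knockout, and I need to block them too. I will run both lines together with equal cell amounts, concentrations and incubation, and acid-wash them in the cold to separate surface from internalized activity.

My number will be 100 × [(positive total − positive blocked) − (negative total − negative blocked)] / positive total, with all four errors propagated. If blocked LS174T remains above blocked knockout, I will titrate on both and flag the answer as rough.

The basis for this adjustment is slim and unvalidated, so I want to see for myself whether verified negative cells show a drop. Today's reply will describe the existing signal only as blockable.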